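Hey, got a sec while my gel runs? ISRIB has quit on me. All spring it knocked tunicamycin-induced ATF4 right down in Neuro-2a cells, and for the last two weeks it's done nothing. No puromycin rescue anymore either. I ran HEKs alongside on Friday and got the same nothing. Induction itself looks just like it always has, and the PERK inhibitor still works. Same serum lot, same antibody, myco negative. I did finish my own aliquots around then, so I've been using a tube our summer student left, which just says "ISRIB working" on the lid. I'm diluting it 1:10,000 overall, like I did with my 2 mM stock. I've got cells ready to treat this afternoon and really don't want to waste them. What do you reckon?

I reckon it's the tube. "Working" probably means it was already diluted, so another 1:10,000 leaves you far below your usual 200 nM. It could also have precipitated or been stored badly, but either way, the timing and the failure in both lines point to that stock.

For this afternoon, I'd take the first of these that you can manage.

- If there's powder, make fresh 2 mM trans-ISRIB in dry DMSO, about 0.9 mg/mL. Warm and vortex until it's completely clear, then use it at 1:10,000.
- Otherwise, borrow an aliquot of known concentration that has worked recently.
- If the student or their notebook can give you the concentration, dose accordingly, but treat the run as provisional.
- Failing that, replate most of the cells, order more ISRIB, and use the PERK inhibitor for anything that just needs the pathway blocked.

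Run vehicle, tunicamycin alone, and tunicamycin with either the new ISRIB or the PERK inhibitor. With spare wells, test the mystery tube at 1:10,000 and 1:200, with matched DMSO. Rescue only at 1:200 means it's too dilute, while failure at both means it's very dilute or dead. If fresh ISRIB fails too, check whether your tunicamycin stock changed and titrate it down, since strong stress overrides ISRIB.

Freeze the new stock in single-use aliquots labeled with concentration, solvent and date.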